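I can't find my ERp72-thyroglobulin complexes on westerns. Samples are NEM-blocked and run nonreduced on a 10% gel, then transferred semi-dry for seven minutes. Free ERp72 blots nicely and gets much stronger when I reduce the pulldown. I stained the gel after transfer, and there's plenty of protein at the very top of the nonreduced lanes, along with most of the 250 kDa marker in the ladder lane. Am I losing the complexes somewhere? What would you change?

Yes, they are most likely still in the gel. Thyroglobulin is about 330 kDa per monomer, so its complexes barely enter a 10% gel, and even your 250 kDa marker isn't transferring. The extra ERp72 released by reduction suggests that trapping worked.

Use a 3 to 8% Tris-acetate gel and keep the well region attached. Wet-transfer to 0.45 µm PVDF overnight at 30 V and 4 °C, with 5 to 10% methanol and 0.025 to 0.05% SDS. Stain the gel again to check transfer, and probe for both proteins.

If material remains in the wells, try an agarose-acrylamide composite gel. Alternatively, cut out that region, soak it in SDS buffer with 100 mM DTT and rerun it, blotting for released ERp72.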